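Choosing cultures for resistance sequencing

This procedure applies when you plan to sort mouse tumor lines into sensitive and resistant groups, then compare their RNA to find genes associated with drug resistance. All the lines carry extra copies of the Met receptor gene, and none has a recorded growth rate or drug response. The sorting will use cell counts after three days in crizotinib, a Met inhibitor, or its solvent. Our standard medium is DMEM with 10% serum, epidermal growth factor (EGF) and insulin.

Establish what each line needs to grow before assigning it to a group. In one line from a mouse mammary tumor that recurred after oncogene withdrawal, cells with amplified Met still need the receptor's ligand, hepatocyte growth factor (HGF). They stall in serum, EGF and insulin alone, while with HGF they proliferate and crizotinib suppresses them. A similar line in your panel could be filed as resistant simply because it had no growth to lose, which would distort the gene list. Laboratories differ in their findings on this requirement, so test each line.

1. Wash the cells free of any HGF, because carryover could hide a need for it.

2. Seed replicate wells and take a starting count. Final counts alone cannot distinguish stalled cells from cells growing through the drug.

3. Set up solvent alone, 500 nM crizotinib, 250 ng/mL HGF with solvent, and HGF with crizotinib at those same doses. This gives each drug group a control in its own medium.

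4. Count after three days and calculate doublings as log2(final count/starting count). A stalled culture will stand out with a value near zero.

5. Compare the two solvent groups first, since their difference measures the need for HGF. If neither grows, repair the culture before classifying it.

6. Compare crizotinib with solvent at the same HGF level, so that the drug is the only difference.

7. Choose the medium from these results. Omit HGF if growth is equally good without it. If it merely helps, record the drug response both ways. If growth requires it, keep it in the medium and classify the line from the supplemented wells.

Record each line's medium with its RNA sample, because HGF signaling itself changes gene expression. Submit a line as resistant only when its controls proliferate and its matching treated wells keep growing too.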